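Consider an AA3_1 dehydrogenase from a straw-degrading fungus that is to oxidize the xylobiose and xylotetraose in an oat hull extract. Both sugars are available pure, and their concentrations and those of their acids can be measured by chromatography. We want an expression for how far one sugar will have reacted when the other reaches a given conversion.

The usual approach inserts separately measured kcat/KM values into a competition model, without testing whether they describe the mixture. For TmXdhA, they underpredict the advantage of longer chains. Other enzymes and real extracts need checking, and the model itself supplies the check.

Let L and S be the long and short sugar concentrations, and E the free enzyme available to both. Ordinary competition gives −dL/dt = (kcat/KM)_long × E × L, and likewise for S. Division cancels E, leaving dlnL/dlnS = R, the kcat/KM ratio. Integrating, with f as fractional conversion, gives

R = ln(1−f_long)/ln(1−f_short).

One mixed sample thus measures selectivity, provided neither sugar is exhausted. Combine the two equally under working conditions, stop near half conversion, and quantify sugars and acids by calibrated chromatography. The derivation assumes loss through oxidation only, so include a dehydrogenase-free control and react xylotetraose alone to detect hydrolysis.

If measured and predicted ratios agree with narrow errors, use 1−f_long = (1−f_short)^R for that pair and those conditions, confirming it in the extract. If they differ beyond both errors without hydrolysis, read the conversions from mixture time courses.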